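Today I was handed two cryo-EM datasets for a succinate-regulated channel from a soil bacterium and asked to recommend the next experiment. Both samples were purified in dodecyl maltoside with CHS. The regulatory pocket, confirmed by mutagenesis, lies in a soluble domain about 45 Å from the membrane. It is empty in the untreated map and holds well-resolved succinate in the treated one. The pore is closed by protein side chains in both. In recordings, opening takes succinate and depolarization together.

A rushed recommendation would blame the CHS and spend weeks replacing a preparation that answers the binding question perfectly well. I would worry about cholesteryl hemisuccinate if the ligand site could be reached from the membrane. In that arrangement, its sterol can settle into a fenestration while its acidic end takes the ligand's arginines, seemingly leaving both samples plugged with lipid. I would then purify without it and sort particles by pore contents.

My pocket, however, is 45 Å from the membrane, far beyond the reach of a short head group anchored in the micelle. The maps agree, since the site is vacant until succinate is added and then contains succinate itself. Nothing is competing for it.

I will therefore finish the usual classification and refinement and describe a ligand-bound, closed channel in detergent at zero voltage. The recordings make missing depolarization a reasonable explanation, although these maps cannot prove it. My recommendation is to reconstitute the protein into liposomes and compare samples with and without succinate under a controlled membrane potential.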